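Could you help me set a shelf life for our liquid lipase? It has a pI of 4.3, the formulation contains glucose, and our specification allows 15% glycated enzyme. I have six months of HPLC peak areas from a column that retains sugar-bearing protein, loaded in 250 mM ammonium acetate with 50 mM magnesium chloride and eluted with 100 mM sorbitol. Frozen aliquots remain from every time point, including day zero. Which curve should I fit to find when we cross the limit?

Hold off on fitting, because those areas could give the wrong date. On a boronate column, that much salt can make an unglycated acidic enzyme bind, while your weak eluent may leave glycated enzyme behind. You cannot assume the errors cancel.

First, clean up day-zero and six-month aliquots by size exclusion. Drop the magnesium and try 100 mM ammonium acetate at pH 8.6, then bracket that concentration, since it was established for a different enzyme. Keep whichever repeatable condition minimizes day-zero binding. Raise sorbitol to 400 mM and make sure a further increase adds no area.

Next, get intact masses for both peaks. Restore some salt only if plenty of +162 Da protein runs through. Watch for retained storage products without sugar, such as a −18 Da variant, because subtracting day zero will not remove their contribution.

Finally, rerun the series and plot bound/(bound + flow-through), using blank-corrected 280 nm areas and including day zero. Fit a line if the rise is linear, and take the shelf life from where its upper confidence bound reaches 15%.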